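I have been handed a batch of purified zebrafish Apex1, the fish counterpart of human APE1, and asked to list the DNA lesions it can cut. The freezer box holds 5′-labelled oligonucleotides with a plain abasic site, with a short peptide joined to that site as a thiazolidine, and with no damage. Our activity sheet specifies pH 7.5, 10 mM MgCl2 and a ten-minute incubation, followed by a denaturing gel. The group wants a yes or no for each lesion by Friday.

Normally I would follow the sheet and add enzyme until something cut, but that could give me a false no. Human APE1 barely touches this adduct in that buffer, even at micromolar levels. It needs nucleotide incision conditions, and low magnesium matters most. I don't know whether the fish enzyme agrees, so I must test it.

Each freshly annealed duplex goes into both our usual buffer and one at pH 6.8 with 0.1 mM MgCl2, allowing for EDTA in my stocks. I'll titrate from 0.1 to 600 nM at 30°C and sample over 40 minutes. The human enzyme saturates near 20 nM and is still slow, so past my own plateau I'll add time.

I'll measure loss of the adduct band against enzyme-free and 10 mM EDTA controls, since stray abasic DNA yields the same 5′-labelled product. Then I'll repeat with a 3′ label, looking for a peptide-bearing fragment running behind the plain abasic product.

I'll write "resistant" only if long incubations with excess enzyme fail in both buffers while the abasic control is cut. Every entry gets its buffer.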